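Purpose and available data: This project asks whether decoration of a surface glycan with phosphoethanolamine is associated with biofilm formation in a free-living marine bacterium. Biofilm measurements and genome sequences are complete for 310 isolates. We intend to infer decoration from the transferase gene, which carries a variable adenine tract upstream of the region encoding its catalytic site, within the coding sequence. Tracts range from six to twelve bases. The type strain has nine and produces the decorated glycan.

The main decision concerns lengths six and twelve. Both retain the frame, but they remove or add an amino acid, which may inactivate the transferase. Defaulting to ON could put undecorated isolates in the decorated group and distort the association. How commonly enzymes are this sensitive is unknown, so defaulting to OFF is also unjustified.

The dataset will hold one variable for frame and another for function. Function will be 1 for nine-base alleles otherwise matching the type strain, 0 for frameshifted alleles, and missing for six and twelve. Provisional prevalence will run from A/310 to (A + U)/310, with A isolates coded 1 and U unresolved.

Before fitting the final model, we will measure decoration in several independent isolates of each unresolved length, including active and frameshifted controls. We will verify tract length and the presence of the acceptor glycan in those cultures. A length will become 1 if decoration is consistently found, or 0 if it is consistently undetectable. Lengths giving mixed results will stay missing while we examine other pathway genes.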